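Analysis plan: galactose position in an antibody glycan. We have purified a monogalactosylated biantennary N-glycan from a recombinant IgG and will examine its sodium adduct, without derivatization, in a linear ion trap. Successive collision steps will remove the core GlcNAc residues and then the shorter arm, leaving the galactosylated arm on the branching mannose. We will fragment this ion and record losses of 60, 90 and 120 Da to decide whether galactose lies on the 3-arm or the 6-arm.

The pattern of a 1→6-linked reducing hexose depends on how the ion was made. Its 60, 90 and 120 Da losses normally run about 5:3.5:1, but become about 4:6:1 when the 3-arm is removed last. On our route, a leading 90 Da loss therefore establishes neither a 1→3 linkage nor a mixture. We will assign the 3-arm only if that loss is at least five times each of the others. Because these ratios are empirical, we will also reverse the cleavage order, expecting a galactosylated 6-arm to shift to about 5:3.5:1.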